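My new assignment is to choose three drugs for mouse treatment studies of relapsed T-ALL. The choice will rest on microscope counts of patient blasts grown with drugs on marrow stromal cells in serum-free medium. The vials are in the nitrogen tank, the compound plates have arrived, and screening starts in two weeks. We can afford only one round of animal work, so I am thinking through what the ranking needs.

I should plate every sample in stroma-conditioned medium. Blasts delivered in fresh medium can lift the feeder into clumps that defeat counting, and I could end up giving mice the wrong drugs. I will leave screening medium on spare stromal dishes for three days, spin it, and immediately resuspend the blasts in it. That suspension goes onto the medium already in the wells, as one third of the total. Protection is partial and thinly documented, so I will check a few samples in both media for matching potencies on intact layers, and rescreen anything badly detached before ranking.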